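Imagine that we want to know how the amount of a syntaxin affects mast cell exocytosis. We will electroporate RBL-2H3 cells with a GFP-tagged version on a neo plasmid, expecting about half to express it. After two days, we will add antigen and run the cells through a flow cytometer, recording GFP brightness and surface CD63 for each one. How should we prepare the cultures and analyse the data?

You may be thinking of a day in G418. That is useful when a partly transfected well gives one pooled answer, in which a real effect can go unseen. But look at what our cytometer records. Every response comes paired with that same cell's expression level, so we can separate negative, dim and bright cells afterwards. Leave the drug out. Gate on live single cells, plot CD63 against GFP, and compare the curve with that of a GFP-only transfection handled in the same way.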